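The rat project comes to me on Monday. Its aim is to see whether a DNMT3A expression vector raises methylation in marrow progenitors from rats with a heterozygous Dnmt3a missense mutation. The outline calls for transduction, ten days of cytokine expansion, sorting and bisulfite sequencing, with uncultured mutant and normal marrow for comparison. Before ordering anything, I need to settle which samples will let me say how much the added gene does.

As outlined, my treated sample differs from the uncultured one in both the added gene and all the handling. That matters in mice, where Dnmt3a R878H/+ and Dnmt3b-null marrow cells carrying only empty vector are more methylated at their hypomethylated regions after two weeks in cytokines than fresh mutant marrow is. A useless construct can look partly effective there. Whether rat cells do the same in ten days is unsettled, so I will treat their baseline as a quantity to measure.

That takes one more well per rat. I will split each preparation of progenitors, transduce half with the empty backbone and half with DNMT3A, feed them on one schedule, and sort both on day ten. The uncultured mutant and normal samples will supply the list of hypomethylated regions, which I will score unchanged in both cultures. Backbone minus uncultured mutant will tell me what the handling contributes.

I am adding the empty backbone to the order, and the number I report for each rat will be DNMT3A minus backbone at day ten.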